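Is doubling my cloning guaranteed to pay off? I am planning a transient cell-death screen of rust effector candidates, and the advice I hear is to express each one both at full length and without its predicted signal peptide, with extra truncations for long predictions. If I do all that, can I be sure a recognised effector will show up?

No, it isn't a guarantee, but it covers two real ways of missing one. In flax and tobacco, a flax rust effector can produce strong necrosis intact and little or none as the predicted mature protein. In flax, another can do nothing intact and respond once the signal peptide is gone. Either one-construct design misses one of these, and the pair catches both.

Each failure is known from a single effector, so how often they occur with other candidates or rusts is unsettled. Assume that a lone negative construct leaves your candidate undecided.

For predictions beyond the normal 15–30 residues or so, shorter deletions can give strong necrosis in tobacco where the predicted cut gives none, although the vector may account for some of that contrast. With a 36-residue prediction, take off 20, 26 and 32 residues, and try a second program's cleavage site too.

Go ahead and clone both forms of everything into the same 35S vector, with in-frame starts and native stops, and follow up whichever candidates give resistance-gene-dependent death from any construct.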